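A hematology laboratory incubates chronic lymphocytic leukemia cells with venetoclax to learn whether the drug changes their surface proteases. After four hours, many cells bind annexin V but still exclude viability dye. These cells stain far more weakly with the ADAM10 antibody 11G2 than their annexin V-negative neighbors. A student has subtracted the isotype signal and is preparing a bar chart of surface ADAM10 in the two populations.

**Question 1. What can the chart legitimately show?**

It can show “11G2 epitope accessibility,” with abundance stated as undetermined. Annexin binding means that the dim cells expose phosphatidylserine. On apoptotic T cells, 11G2 staining can nearly vanish even as ADAM10-dependent shedding rises, probably because this lipid draws the antibody's target, the disintegrin domain, against the membrane. Isotype subtraction cannot recover a hidden epitope. The mechanism rests on indirect evidence, so it needs checking in leukemic B cells.

**Question 2. How should the student compare the amounts?**

The essential measurement is one that bypasses the native epitope. She should sort intact cells by annexin binding, verify caspase status in aliquots, and treat equal numbers with membrane-impermeant biotin on ice. After quenching, lysis and streptavidin capture, she detects mature ADAM10 on a denaturing immunoblot. No-biotin and cytosolic-protein controls reveal nonspecific capture and leaky cells.

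For cytometry, she needs an antibody to a different extracellular site, validated against the blot and knockout cells. She stains cold, unfixed samples with it or 11G2, together with fixable viability dye and annexin V in calcium-containing buffer. One tube omits annexin to reveal interference. She then fixes, permeabilizes, stains active caspase-3 and gates on dye-excluding cells. Each antibody gives R = (apoptotic signal − apoptotic background) / (live signal − live background).

**Question 3. How can she distinguish the possible explanations?**

If the 11G2 ratio lies far below the independent ratio, masking is supported. If both fall similarly, protein has probably left the surface, which remains a real possibility. Staining preserved by 10 µM GM6001, present from 40 minutes before venetoclax, would suggest cleavage. Internalization requires imaging of prelabeled ADAM10, because staining afterward cannot exclude it. Finally, CD43 release with and without GI254023X shows whether the enzyme is working, although it cannot show how much is present.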